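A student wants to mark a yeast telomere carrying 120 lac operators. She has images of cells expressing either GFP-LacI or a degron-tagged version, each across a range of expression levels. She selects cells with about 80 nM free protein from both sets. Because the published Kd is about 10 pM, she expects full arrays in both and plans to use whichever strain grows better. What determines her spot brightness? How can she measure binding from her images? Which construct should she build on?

Each spot arises from a balance between molecules landing on operators and molecules being lost, either by dissociation or by degradation while bound.

**1. What determines brightness?** Brightness follows occupancy, which depends on free concentration relative to Kd,app = (koff + kdeg)/kon. These are the dissociation, degradation and association rate constants. LacI dissociates slowly, so degradation can dominate its loss. At matched background, degron spots may be an order of magnitude dimmer. Even stable LacI binds far more weakly in cells than its published affinity suggests.

**2. How can she measure binding?** She should analyse each variant separately.

1. Use identical imaging settings, with unlabelled cells to correct for autofluorescence.
2. Integrate each background-subtracted spot and a surrounding nuclear ring.
3. Find the plateau where spots stop brightening as background rises, and assume it represents N = 240 molecules, two per operator. A variant that never levels off cannot supply its own calibration.
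4. Calculate C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), with the volume in litres.
5. Fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ), letting n vary. If every cell is saturated, report only an upper bound.
6. Check that the plateau scales with operator number and that concentrations agree with tagged proteins of known abundance. An incompletely filled plateau inflates the estimated Kd.

**3. Which construct should she use?** She should express stable protein from a weak promoter, at the lowest level near saturation. Longer exposure is a poor rescue, since a tenfold dimmer spot needs about a hundredfold more when background shot noise dominates. C-terminal GFP and symmetric operators can each help severalfold, while nucleosome exclusion helps less. Evidence on the degron penalty is narrow, and direct interference may contribute, so she should measure it instead of calculating it from half-life.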